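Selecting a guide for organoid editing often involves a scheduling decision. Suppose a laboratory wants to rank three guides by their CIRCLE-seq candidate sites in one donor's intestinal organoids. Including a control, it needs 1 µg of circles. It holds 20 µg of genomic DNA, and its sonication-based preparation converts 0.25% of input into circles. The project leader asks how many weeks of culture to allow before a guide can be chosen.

A quick estimate would schedule enough culture for 400 µg, wrongly treating recovery as a constant. Fragmenting with enzymes instead of sonication can raise recovery to several percent, which might remove the need for expansion altogether. Before setting dates, digest about 4 µg to 300 bp in buffer without EDTA and carry it through circle purification. This check matters because the improvement is not well replicated. The total DNA needed is 1 µg divided by the fraction recovered. Grow more organoids only if that fraction is below 5%.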